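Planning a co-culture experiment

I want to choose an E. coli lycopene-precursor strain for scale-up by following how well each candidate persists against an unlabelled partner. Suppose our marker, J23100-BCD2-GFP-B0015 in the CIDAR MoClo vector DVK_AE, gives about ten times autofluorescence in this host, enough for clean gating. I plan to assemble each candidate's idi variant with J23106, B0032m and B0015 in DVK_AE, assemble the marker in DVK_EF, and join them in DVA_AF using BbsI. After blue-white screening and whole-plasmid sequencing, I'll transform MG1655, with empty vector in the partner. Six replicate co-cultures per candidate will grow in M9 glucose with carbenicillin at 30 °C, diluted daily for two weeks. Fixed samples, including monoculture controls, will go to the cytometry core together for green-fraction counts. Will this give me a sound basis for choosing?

Every nongreen cell will be counted as the partner, so we should first ask whether a candidate reliably stays green. The tenfold signal belongs to the marker alone in DVK_AE. In the experiment it will have a different fusion site immediately before its promoter, an idi unit upstream and a different backbone. Neighboring sequence, transcription and copy number can all change expression, and idi burden may do so differently for each candidate. Sequencing confirms the assembly but cannot confirm brightness. With only a tenfold margin, a drop of a few fold, plus any loss during fixation and storage, could push candidates into the partner's gate. The monocultures would reveal this, but only after two weeks, and heavy overlap would be hard to correct.

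We also compare cells making GFP with a partner carrying empty vector. That cost will depress persistence, but it should mostly cancel in the ranking if marker expression is similar across candidates, which the same brightness check would establish. Carbenicillin is degraded in culture, so plasmid-free cells could appear, and marker mutants might spread. Provided the planned monocultures are passaged alongside, they should flag both as a growing dark population. The assembly itself raises no concern, since the AE and EF units fit the AF destination.

Finally, we need to consider what winning means. A poorly expressed or inactive idi variant may impose the least burden and persist best while supplying the least precursor. Persistence is useful for scale-up, but it can only choose sensibly among strains that do the job.

I am fairly confident that proceeding directly risks a misleading choice, although the marker may turn out fine. I would add two precautions. Before starting the passages, we should run each finished strain and known mixtures with the partner through the intended growth, fixation and storage, confirming clean separation and similar brightness. We should also require adequate output in a lycopene reporter background before choosing a candidate on persistence.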